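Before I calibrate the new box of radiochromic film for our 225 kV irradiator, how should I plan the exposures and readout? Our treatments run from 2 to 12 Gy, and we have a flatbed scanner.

Plan on about ten dose points from 0 to 15 Gy, exposed in your own 225 kV treatment beam, because film response depends on energy in this range. Check the film type first. EBT-XD covers your range comfortably, while EBT3 and EBT4 benefit from the green channel above about 8 to 10 Gy.

1. Measure the dose rate with an ion chamber calibrated for your beam quality, following TG-61 or your local equivalent. Warm up the tube and use the treatment filter.

2. Wearing gloves, cut pieces about 4 cm square and mark their orientation, since rotating film on the scanner changes the reading.

3. Expose them flat in a uniform open field, at the position where you know the dose, such as 2 cm deep in a phantom that is water equivalent at kilovoltage energies. Match the backscatter and allow for timer error.

4. Give 0, 0.5, 1, 2, 4, 6, 8, 10, 12 and 15 Gy, with three pieces per dose. Store them together in the dark for 24 hours, and use that delay for later measurements too, because film keeps darkening.

5. Warm up the scanner and run about five blank scans. Use transmission mode, 48-bit RGB and 72 to 150 dpi, with all colour corrections off, and save as TIFF. Centre each piece with a template, as response varies across the bed.

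6. Average a central region about 1 cm across and calculate net optical density as log10 of the unexposed reading divided by the exposed one. Fit each channel with a rational function or low-order polynomial. Triple-channel analysis is better for dose maps because it corrects for thickness variations.

7. Test the fit on separate films at 3, 7 and 11 Gy, aiming for agreement within about 3%.

If your scanner has no transparency unit, reflection mode is workable, though it saturates sooner. Keep spare film from this lot so that each session can include an unexposed piece and a known dose to catch drift.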